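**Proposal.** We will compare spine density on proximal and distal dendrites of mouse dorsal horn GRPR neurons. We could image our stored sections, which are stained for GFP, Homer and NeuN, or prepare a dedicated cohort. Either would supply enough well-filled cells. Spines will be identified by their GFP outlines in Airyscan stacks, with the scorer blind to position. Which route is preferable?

**Review.** Homer on these cells made me pause, because a count that depends on a molecular marker falls short in any cell type where the marker is faint. Many GRPR synapses stain weakly for it, for unknown reasons, although nearby synapses and Homer1 mRNA look normal. A synapse count would call for Cre-dependent PSD95-tagRFP alongside the fill.

That error, though, requires Homer to decide what gets counted. You identify spines by their outlines, so one without a punctum is scored like any other. A new cohort would cost animals without improving the comparison. Use the stored sections and report spine density as proposed.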